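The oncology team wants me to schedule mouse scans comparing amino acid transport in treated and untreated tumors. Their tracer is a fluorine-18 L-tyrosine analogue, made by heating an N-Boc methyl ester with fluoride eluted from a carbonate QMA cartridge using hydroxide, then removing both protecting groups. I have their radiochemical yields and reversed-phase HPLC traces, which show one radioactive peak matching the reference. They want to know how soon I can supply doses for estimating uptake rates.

Most people would accept the single peak and book the scanner, perhaps adopting a neutral tosylate eluent as a precaution. But transport depends on configuration, and an ordinary column cannot distinguish L from D. Heating a Boc methyl ester with basic fluoride is likely to leave it nearly racemic, so our rates would blend two tracers. Tosylate hardly helps, because it pushes basic anions off the cartridge. I need to work in this order.

1. I will replace the precursor with the N-trityl tert-butyl ester. This matters most, since it can retain essentially all its enantiomeric excess (ee) even with hydroxide. Boc with tert-butyl falls in between. Bulk probably shields the alpha proton.
2. For tosylate elution, I will rinse a 46 mg carbonate cartridge with just 2 mL of water. Bicarbonate conditioning would make the eluate more basic.
3. I will trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
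4. I will evaporate for 5 minutes at 60 °C under reduced pressure and argon, add precursor in 0.5 mL of anhydrous acetonitrile, and try 5 minutes at 85 °C.
5. After resolving a racemic standard by chiral HPLC, I will measure precursor and product, using peak areas in ee = 100 × (S − R)/(S + R).
6. If the esters coelute, I will hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. A standard of known ee will undergo the same hydrolysis.

The evidence for the protecting group ranking is limited, and the conditioning advice rests on aqueous pH, so our own ee measurement must decide. A large loss would send me back to the protecting groups before the eluent. I will book the mice once the final tracer passes.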